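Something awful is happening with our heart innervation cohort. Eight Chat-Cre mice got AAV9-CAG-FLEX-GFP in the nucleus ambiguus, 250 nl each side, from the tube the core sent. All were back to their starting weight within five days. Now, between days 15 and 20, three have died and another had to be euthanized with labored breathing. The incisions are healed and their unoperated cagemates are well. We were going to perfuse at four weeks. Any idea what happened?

My best bet is too much virus. Concentrated AAV in the ventrolateral medulla can cause sudden toxicity at two to three weeks, despite good recovery. The mechanism is uncertain, but GFP overexpression may kill ambiguus motor neurons, and bilateral loss impairs swallowing and airway opening. Surgical damage or endotoxin should have shown earlier.

Have your vet see the survivors today. I'd perfuse them now, since labeling may already be usable. Stain the medulla for ChAT, NeuN and Iba1 alongside a cagemate's, and check for aspiration and a dilated esophagus. Selective ambiguus loss supports overexpression, while broader inflammation suggests capsid load or contamination.

Get the titer from the core, then pilot roughly 3 × 10^11 and 1 × 10^12 vg/ml, usually a dilution of tenfold or more. Inject 50 nl at each of three sites about 300 µm apart along the right nucleus, since that side suffices to label cardiac ganglia. No safe threshold is established, so check weight and breathing daily through four weeks. If neurons still die, switch to a fresh prep with the weaker hSyn promoter and amplify with anti-GFP.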